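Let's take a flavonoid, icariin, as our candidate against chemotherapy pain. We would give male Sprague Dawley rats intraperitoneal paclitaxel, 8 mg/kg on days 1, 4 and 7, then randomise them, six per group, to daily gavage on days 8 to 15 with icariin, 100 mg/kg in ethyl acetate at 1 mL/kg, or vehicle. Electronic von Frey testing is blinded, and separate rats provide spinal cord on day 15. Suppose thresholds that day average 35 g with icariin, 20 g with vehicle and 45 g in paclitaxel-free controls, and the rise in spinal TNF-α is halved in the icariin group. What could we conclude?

Let's start with what separates our groups. Both paclitaxel groups get the same injections, handling and ethyl acetate, so we expect the solvent's effects to subtract out. It isn't inert, though: 1 mL/kg is about 0.9 g/kg, which can irritate the stomach and hydrolyses to roughly 0.5 g/kg of ethanol. That could briefly blunt withdrawal, but it clears within hours and both groups receive it. To create a 15 g gap, it would need a strong interaction with icariin, such as marked sedation. That seems unlikely, and it would not readily explain lower spinal TNF-α. Testing before the daily dose, with a rotarod check, would address it.

Next we ask whether the two gavages really behave alike. At 100 mg/mL, this glycoside will almost certainly be a suspension, so settling could make dosing uneven, and the solvent might alter absorption. Neither cancels against vehicle, but both affect how much icariin gets in, and neither would make an inactive compound look effective. They limit how well our dose transfers to another formulation.

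We can therefore conclude that, given ordinary scatter, icariin in this formulation partly relieves paclitaxel-induced mechanical hypersensitivity in male rats. It recovers 15 g of a 25 g deficit, or 60%, and halves the rise in spinal TNF-α. That fits reduced spinal inflammation, although we haven't shown that the TNF-α change causes the relief, that icariin acts directly in the cord, or that the benefit outlasts treatment.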